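The shaded side of a mouse ear loses deep melanin when the opposite side is repeatedly given ultraviolet B. The reason is unknown, but using that side as the control magnifies the apparent darkening of the other.

A resistant topoisomerase, meanwhile, can seem drug-sensitive when the dose for half-maximal DNA breakage is read from its own curve, whose ceiling has dropped. Both measurements borrow their standard from something that has itself changed.

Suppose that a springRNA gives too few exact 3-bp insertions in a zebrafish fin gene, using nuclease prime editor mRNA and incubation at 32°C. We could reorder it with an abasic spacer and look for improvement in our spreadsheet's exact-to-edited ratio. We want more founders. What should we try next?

The proposed fix acts on the standard used to judge it, so it could pass without helping. Edited reads, like shaded pigment or the breakage ceiling, can fall, lifting the ratio while founders stay scarce.

In embryos, unlike cultured human cells, the spacer limits scaffold read-through without detectably adding exact alleles. A short homology arm gives several times more.

1. Order an end-protected pegRNA with, after the scaffold, about 13 nt of homology template, the insert's reverse complement, and a 10–13-nt primer-binding site.
2. Inject it alongside the old guide, and sequence about ten embryos individually for each.
3. Keep the design with more exact reads per total reads.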